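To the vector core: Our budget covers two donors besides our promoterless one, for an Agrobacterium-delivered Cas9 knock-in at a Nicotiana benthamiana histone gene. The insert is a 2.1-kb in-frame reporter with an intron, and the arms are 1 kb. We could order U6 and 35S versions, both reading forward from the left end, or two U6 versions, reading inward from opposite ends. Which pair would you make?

Your first pair varies what the part is while fixing where it goes. If a location is unfavourable, different parts may all fail there, and their agreement looks like strong evidence against the whole idea. Two flat results from the left end could thus persuade you to regenerate with the promoterless donor, which may give you no stable lines.

We would make the second pair. The benefit of U6 can depend on its placement, with none from the left and around fourfold from the right, reading backward. A 2-kb insert does not prevent this, so length is no reason to prefer 35S. The explanation is unknown, and with only one locus compared, we can't promise that the same end will win for you.

We will put U6 outside the arm in each case, and add guide sites around each whole module for release. Infiltrate both alongside your promoterless donor, using the same Cas9 and guides. Take two-day activity ratios against that control in three or more independent experiments, and carry the highest forward.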